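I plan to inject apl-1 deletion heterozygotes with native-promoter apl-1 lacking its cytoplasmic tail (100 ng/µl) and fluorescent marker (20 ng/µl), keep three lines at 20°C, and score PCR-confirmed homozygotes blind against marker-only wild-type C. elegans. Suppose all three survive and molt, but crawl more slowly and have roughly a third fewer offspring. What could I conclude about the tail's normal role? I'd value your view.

Let's put the two groups side by side. Our controls have normal APL-1 from two chromosomal copies. Our rescued worms have tailless APL-1 from an array made at 100 ng/µl, probably carrying tens to hundreds of copies. We have changed both the tail and the dose, because a native promoter doesn't correct for copy number.

Could dose alone produce defects this large? Excess APL-1 can itself slow movement and reduce brood size, and our construct retains the active extracellular domain. Severalfold overexpression is quite plausible here, and could readily account for a third fewer offspring. Three agreeing lines don't help much, since all came from the same concentrated mix, and the marker-only control has no extra APL-1.

We also need to ask how offspring are counted. Null progeny that lose the array die as young larvae, whereas control progeny that lose it live. Arrays commonly miss a third or more of progeny, so counting older survivors could create the whole deficit. Counting eggs and hatchlings avoids that.

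We can therefore conclude that the tail is dispensable for survival and molting, at least at these expression levels. We can't conclude that it normally supports crawling or fertility, and overexpression is the likelier explanation. To separate them, we should compare tailless and full-length rescue at roughly 10 to 20 ng/µl with matched, near-normal protein levels, or preferably delete the tail at the endogenous locus. Only defects that persist at normal dose, and are absent with full-length protein, would point to the tail.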